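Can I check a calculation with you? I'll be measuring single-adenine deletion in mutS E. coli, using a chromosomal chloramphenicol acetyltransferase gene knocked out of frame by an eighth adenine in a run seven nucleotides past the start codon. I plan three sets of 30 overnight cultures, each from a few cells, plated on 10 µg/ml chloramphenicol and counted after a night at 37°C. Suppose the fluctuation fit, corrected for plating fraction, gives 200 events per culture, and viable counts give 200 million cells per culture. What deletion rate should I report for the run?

Your plates detect growth on chloramphenicol, so the question is what else could produce a colony. A nearby compensating frameshift could restore the enzyme, and an efflux or permeability mutation could give modest resistance. To matter, these would need to supply a sizeable share of your 200 events. An eight-adenine run is a strong slippage hotspot without mismatch repair, whereas nearby non-repetitive sequence should frameshift orders of magnitude less often. Unrelated mutants generally grow poorly at 10 µg/ml and should contribute few colonies after one night.

Slippage during transcription or translation could also make a little enzyme without any DNA change. That would affect essentially every cell and tend to give faint background growth, rather than discrete colonies with the jackpots of a fluctuation test. Without real deletions, I would expect nearly empty plates or haze. Sequencing the run in a dozen or so independent revertants would document the assignment.

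Each culture underwent about 2 × 10^8 divisions, so report 200 divided by 2 × 10^8, or about 1 × 10^-6 deletions per cell per generation for the whole eight-adenine run, with the confidence interval from your fit. No further plating correction or division by eight is needed.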